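This method is for testing whether neurons in acute brain slices respond to the sodium channel activator Hm1a. In juvenile mouse CA1, counting spikes during 1 s somatic steps can make responsive cells look unaffected. Step firing rates change little, yet spike probability at a fixed synaptic stimulus rises from about 0.5 to 0.8 in oriens interneurons. It also rises in wild-type pyramidal cells, even with inhibition intact, and the stimulus they need roughly halves.

Hm1a lowers spike threshold by a few millivolts, which probably turns near-threshold failures into spikes while barely altering sustained firing. One possibility is that synaptic drive also engages dendritic amplification that somatic steps bypass, but its advantage could instead come simply from testing near threshold.

Measure both synaptic spike probability and somatic threshold. One workable setup is whole-cell current clamp at −60 mV, with at most ±50 pA of holding current and no synaptic blockers.

1. Stimulate the Schaffer collaterals, adjusting the intensity for each cell until ten shocks at 1 Hz evoke four to six spikes.
2. Give 10 ms somatic pulses at rheobase, taking threshold as the voltage where dV/dt reaches 10 mV/ms.
3. Apply 50 nM Hm1a and repeat both measurements, keeping the synaptic stimulus unchanged.
4. Compare the changes with time-matched vehicle controls across groups of cells, since ten trials are too few to classify single cells reliably.

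Record the fiber volley and field EPSP throughout. Hm1a can enlarge the field EPSP, and part of a probability rise may originate upstream of the recorded cell.

The synaptic test detects Hm1a in wild-type pyramidal cells and in wild-type and heterozygous Scn1a mutant oriens interneurons, but misses it in pyramidal cells carrying Scn1a A1783V. Somatic threshold detects it in both cell types from wild-type and A1783V mice, but does not reveal that genotype difference.

Long steps remain appropriate when sustained firing is itself the question, and they can reveal Hm1a in fast-spiking interneurons of Dravet model mice. For other activators, doses, ages, regions or stimulus frequencies, add brief pulses anyway, as they cost little. Before committing to a large synaptic series under those conditions, interleave steps, brief pulses and shocks in the same cells, with the last two set to 50% firing. Keep the simplest assay that separates drug from vehicle.

For Hm1a in juvenile CA1, default to fixed-stimulus spike probability together with brief-pulse threshold.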